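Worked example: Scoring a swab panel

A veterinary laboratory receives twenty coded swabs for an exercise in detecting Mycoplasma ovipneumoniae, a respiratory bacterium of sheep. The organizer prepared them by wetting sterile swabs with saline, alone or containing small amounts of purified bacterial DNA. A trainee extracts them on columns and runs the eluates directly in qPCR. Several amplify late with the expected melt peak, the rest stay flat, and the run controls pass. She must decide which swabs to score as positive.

She should score the specific amplifications as positive and the flat wells as not detected. Swabs from a sheep's nose would call for more caution, because they carry mucus, debris and host cells, and their extracts can be so inhibitory that a tenfold dilution detects far more positives. These swabs, however, held only saline and traces of purified DNA, so that source of inhibition is absent. Dilution would add about 3.3 cycles to signals that are already late and might erase them. Undiluted eluate is the right template here.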